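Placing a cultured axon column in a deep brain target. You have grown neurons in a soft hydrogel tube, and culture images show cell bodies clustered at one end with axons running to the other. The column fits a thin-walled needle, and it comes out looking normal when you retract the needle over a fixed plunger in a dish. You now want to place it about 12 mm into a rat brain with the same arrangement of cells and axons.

Close the needle with a breakaway sheath before it enters the brain. On the way down, tissue can push into a bore as narrow as 420 µm and compress the column's contents lengthwise. Retraction over a plunger protects only the release, so a dish test misses this. Seating the graft flush with the tip merely traps it between tissue and plunger.

1. Select tubing that just fits over the needle. For a 534 µm outer diameter, use polyurethane measuring 559 µm inside and 686 µm outside. Allow about 20 mm for a 12 mm insertion, with bare shaft above it.
2. Close one end with an electric bag sealer and trim the seal to 0.5 mm.
3. Cut through the seal three times, parallel to the tubing, to vent air and weaken it.
4. Adjust the seal and cuts in a gel phantom until the tip survives insertion but opens with a gentle pull.
5. Load the graft with its deep end nearest the tip, and fit a sterile sheath.
6. Open the dura, descend to full depth, and fix the needle rigidly.
7. Pull the sheath up with forceps until the needle breaks through.
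8. Hold the plunger on a separate stationary arm while withdrawing needle and sheath.

Confirm delivery in a few animals euthanised immediately. Thin sections can tear the graft, so cut slabs about 2 mm thick containing the whole track. Immunolabel for about a week per antibody step, clear, and image by confocal or multiphoton microscopy. Compare with culture images, looking for distinct cell body and axon zones and axons spanning the lumen. An intact shell is insufficient.

The sheath enlarges the track's cross-section by roughly 65%. Support is limited and qualitative, so repeat these checks whenever dimensions or materials change. Cell suspensions need no sheath.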